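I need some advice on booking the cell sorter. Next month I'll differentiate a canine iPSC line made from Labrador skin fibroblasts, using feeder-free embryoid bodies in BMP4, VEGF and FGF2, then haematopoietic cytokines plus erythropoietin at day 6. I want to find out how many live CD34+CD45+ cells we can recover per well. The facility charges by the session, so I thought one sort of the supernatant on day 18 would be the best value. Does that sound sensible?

Ask for a day 7 slot. By day 18 you would be paying to sort almost nothing but erythroid cells. On this regimen the CD34+CD45+ population belongs mainly to days 6–7, and it is below detection two days later, even though CD45+ cells persist.

Run an inexpensive analyser pilot first, because the window isn't established across lines and a fibroblast-derived line can make few blood cells. Take replicate wells on days 5, 6, 7, 8, 9 and 18. Use canine-reactive antibodies, a viability dye and isotype controls, and calculate live double positives per well. If nothing rises above background, troubleshoot staining and CD34 induction before paying for a sort.

For collection, my first try would be the dissociated adherent layer together with all floating cells, including those saved at the day 6 change. Sorting is a reasonable route to purity, but recovery and potency afterwards are uncertain, so test some sorted cells in methylcellulose.

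Size the run from your pilot counts, and sort on day 7 unless they show a different peak.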